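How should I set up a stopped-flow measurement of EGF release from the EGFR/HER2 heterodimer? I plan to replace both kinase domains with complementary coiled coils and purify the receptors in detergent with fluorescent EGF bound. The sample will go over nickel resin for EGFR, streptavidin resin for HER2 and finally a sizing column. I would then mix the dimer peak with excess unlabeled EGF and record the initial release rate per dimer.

The usual approach is to divide the rate by total dimer and call it the heterodimer's, but that credits HER2 complexes with EGF released by EGFR homodimers. Even after coiled-coil pairing, both affinity steps and sizing, homodimers can be about half the dimer particles in cryo-EM of this material. Your solution may have a different ratio, so measure what goes into the syringe.

Pass one aliquot over excess HER2-capturing resin and another over blank resin, and blot both flow-throughs for both receptors. If EGFR vanishes with HER2 but passes the blank, you have little separate homodimer. If plenty remains once HER2 is gone, size it to tell dimer from monomer, remembering that either could come from dissociation during capture.

For a mixture, obtain the EGFR:HER2 molar ratio R by quantitative mass spectrometry. With only the two dimers present, the heterodimer fraction is f = 2/(R + 1). Run the same chase on EGFR homodimer. Provided the species release independently, k_hetero = [k_observed − (1 − f) × k_homo]/f, using initial rates per dimer. Report that corrected rate.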